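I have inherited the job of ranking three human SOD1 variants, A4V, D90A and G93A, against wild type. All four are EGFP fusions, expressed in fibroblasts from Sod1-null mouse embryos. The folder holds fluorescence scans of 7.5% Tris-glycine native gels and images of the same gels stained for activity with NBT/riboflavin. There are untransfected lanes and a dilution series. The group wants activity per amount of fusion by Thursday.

Does the tag matter here? In ordinary mouse cells, SOD1-EGFP runs too close to endogenous SOD1 on these gels, so host activity gets credited to the fusion. That would send me to tdTomato. These fibroblasts are Sod1-null, however, so they have no mouse SOD1 to contribute, and I can use the existing gels.

I will pick loadings where both signals are linear, subtract background, and divide each fusion's clearing by its matching fluorescence. Then I will normalize to wild type on the same gel and rank the variants.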